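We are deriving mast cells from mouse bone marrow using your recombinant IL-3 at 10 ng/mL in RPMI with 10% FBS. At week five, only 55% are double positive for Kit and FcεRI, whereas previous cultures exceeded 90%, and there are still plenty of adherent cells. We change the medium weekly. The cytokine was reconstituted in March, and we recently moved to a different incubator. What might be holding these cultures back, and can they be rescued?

The likeliest cause is too little active IL-3, from an ageing stock combined with weekly feeding. A dose of 10 ng/mL is normally sufficient, but reconstituted IL-3 loses activity with prolonged refrigeration, repeated thawing or storage without carrier. Reconstitute a fresh vial according to its datasheet, with 0.1% BSA, and freeze single-use aliquots at -80°C. Feed twice weekly, keeping cells at about 0.5 million per mL.

Carryover of adherent cells, mostly macrophages, is next. Move only the floating cells into a new flask at every feed. Also check the new incubator's CO2 and temperature independently, and whether your FBS lot has changed.

Rescue is worth trying if viability is good. Split a culture between old and fresh IL-3 on the new schedule. Improvement only with fresh cytokine implicates the stock, while improvement in both points to feeding and transfers. Adding SCF at 10 to 20 ng/mL can help expansion, although it changes the phenotype and lowers surface Kit staining.

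Repeat the flow cytometry in two weeks, and start fresh marrow now as a backup. If purity isn't approaching 90% by week seven or eight, use the new cultures.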